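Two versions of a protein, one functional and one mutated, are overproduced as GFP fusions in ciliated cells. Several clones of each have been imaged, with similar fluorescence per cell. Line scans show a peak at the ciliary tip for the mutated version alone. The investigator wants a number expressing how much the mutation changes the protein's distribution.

1. Begin with the signal. Mean intensity in a region is approximately background plus a term proportional to the local amount of fusion. For comparable imaging geometry, subtracting background and dividing cancels the proportionality factor:

   R = (tip − background)/(shaft − background).

   An unenriched tip has R near one.

2. Ask what sets R. Delivery, retention and retrieval all contribute, and either mutation or tag might affect them. Let B be the untagged wild-type value, M the mutation's effect, T the tag's effect, and I any extra effect requiring both:

   R(wild type, GFP) = B + T

   R(mutant, GFP) = B + M + T + I.

3. Subtract. The observed difference is D(GFP) = M + I. Using the same tag removes T but leaves I, so a large difference is possible even when M is zero.

4. Consider why I might be large. Many GFPs self-associate weakly, and association rises with local concentration. An active protein that limits its own delivery may stay dilute at the tip while its mutant becomes crowded and is retained. Evidence for this mechanism is limited, so I must be tested for each protein.

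5. Examine the usual controls. Matching whole-cell expression leaves tip concentration free to differ. More clones only estimate M + I more precisely. Untagged cells supply only background.

6. Change what I depends on. Rebuild both proteins with an unrelated monomeric tag, holding promoter, linker, position and expression constant, and verify wild-type activity. This gives D(new) = M + I(new), where the new interaction is unlikely to duplicate the old.

7. Judge both differences against variation between clones. If both are clearly positive, a real M is supported, and similar values estimate its size. If D(new) is near zero, the peak is probably an artifact and should stay out of any model.

8. Resolve disagreement independently, because I(new) need not be zero. Antibody staining of the untagged proteins, ideally at native expression, removes both tag terms.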